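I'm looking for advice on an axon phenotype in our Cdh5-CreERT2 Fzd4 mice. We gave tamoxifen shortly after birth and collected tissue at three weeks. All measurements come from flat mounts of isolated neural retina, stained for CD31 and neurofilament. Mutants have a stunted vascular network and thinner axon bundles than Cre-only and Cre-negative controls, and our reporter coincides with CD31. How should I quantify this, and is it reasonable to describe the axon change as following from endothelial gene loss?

Neurofilament bundles in a retinal flat mount are formed by ganglion cell axons converging on the optic disc. They belong to the central nervous system and have no perineurium. That matters because in skin, Cdh5-CreERT2 also recombines the VE-cadherin-positive perineurium around peripheral nerves, where receptor loss can alter branching and a second driver is needed to identify the responsible cell. Your bundles lack that sheath, and your reporter follows endothelium, so the usual interpretation is reasonable.

Verify Fzd4 deletion in retinal endothelial cells. Image every quadrant at fixed distances from the disc, since bundles thicken as they approach it. With genotypes masked, measure bundle width, vascular coverage and vessel branching. Count RBPMS-positive ganglion cells to learn whether thinning accompanies neuron loss. Combine both eyes into one value per animal before comparing groups.

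Should the difference persist, describe it as secondary to endothelial Fzd4 loss. Leave the mechanism open, because poor oxygen supply or a leaky barrier could each affect these neurons.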